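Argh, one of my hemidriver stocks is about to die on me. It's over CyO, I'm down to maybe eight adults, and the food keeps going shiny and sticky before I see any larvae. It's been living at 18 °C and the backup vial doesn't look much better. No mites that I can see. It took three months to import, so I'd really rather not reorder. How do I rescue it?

Move the adults to fresh food at 25 °C today. Shiny, sticky food usually means bacterial overgrowth, which easily outruns a few slowly breeding flies at 18 °C. Check that you have both sexes, adding adults from the backup if needed, and avoid CO2 where you can. Use one vial with a scored surface, a few grains of dry yeast and a strip of filter paper for dry footing.

Flip every day or two for the first week to dilute the bacteria, keeping every vial, including the originals. If slime returns, use food with an antibiotic, such as penicillin and streptomycin at your fly kitchen's usual dose, for one generation. Any larvae you find can be rinsed in sterile PBS and moved to clean food. Once plenty are churning the surface, it usually stays under control.

You should see larvae within three or four days. If you don't, or adults keep dying, cross two or three males to virgins from a healthy second chromosome balancer stock, such as Sp/CyO in a white mutant background. Intercross the curly, non-Sp offspring with the transgene's eye colour to rebuild the stock. Start collecting those virgins now, and ask nearby labs whether anyone has a copy.

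Once it recovers, keep two staggered copies at 22 to 25 °C.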